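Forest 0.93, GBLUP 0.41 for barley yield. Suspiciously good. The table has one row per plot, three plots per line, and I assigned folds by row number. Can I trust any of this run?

Don't trust either score, although the data should be fine. Most likely, plots of the same line landed in both training and test sets. They share identical markers, so the forest could recall a line's yield from its other plots. GBLUP had the same leak, so 0.41 isn't a safe baseline either.

To confirm, count how many lines appear in more than one fold. If the table was sorted by line and cut into consecutive blocks, few will, and the explanation lies elsewhere.

For the rerun, calculate one adjusted mean per line, fitting line as fixed and accounting for trial, block and any spatial trend. Assign lines to five folds, repeat with ten random splits, and give both models identical folds. Keep marker selection and tuning inside the training sets. A forest with 500 to 1,000 trees, trying a third of the markers per split, is a reasonable start. If you need plot rows, group the folds by line ID. I'd expect the forest to fall to around GBLUP's level, and GBLUP may drop too.

The gap is large even for this leak, so check two other things. First, look at the forest's inputs for trial, location, plot position or anything derived from yield, and keep only markers for this comparison. Second, make sure both scores are the same statistic, calculated on held-out predictions against the same phenotype. If the forest stays high, shuffle yields among lines and rerun the whole pipeline. The correlation should be near zero, and anything clearly positive means information is still leaking.

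As a sanity check, correlation with line means shouldn't much exceed the square root of their heritability, which is about 0.77 for a heritability of 0.6. If you plan to predict new crosses, also hold out whole families, since siblings in training will flatter the result. If the models finish within a few hundredths of each other, keep GBLUP.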